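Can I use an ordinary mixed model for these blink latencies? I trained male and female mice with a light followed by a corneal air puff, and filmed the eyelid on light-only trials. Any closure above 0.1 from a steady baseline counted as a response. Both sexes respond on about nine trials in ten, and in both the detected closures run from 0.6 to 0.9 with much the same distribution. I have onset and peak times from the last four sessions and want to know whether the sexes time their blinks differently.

Fit the model you had in mind, once for onset and once for peak time:

`latency ~ sex + factor(session) + (1|mouse) + (1|mouse:session)`

The random effects account for trials sharing an animal and a session. Report each sex difference with its confidence interval, and give response frequency and size alongside it.

This analysis does go wrong when one group learns less well. A cutoff of 0.1 also catches small eyelid movements that occur at arbitrary times, and these make up more of the detections in animals that seldom give a real response. Their average onset and peak slide toward the middle of the search window, which looks like faulty timing. In that case you would plot amplitude against latency and put each trial's amplitude in the main model.

Your smallest closures, however, are 0.6, and the sexes match in both rate and size. There is no pool of barely detected movements to weigh on one group more than the other. Adjustment would have little to change, so you can read your estimate as a comparison of timing.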